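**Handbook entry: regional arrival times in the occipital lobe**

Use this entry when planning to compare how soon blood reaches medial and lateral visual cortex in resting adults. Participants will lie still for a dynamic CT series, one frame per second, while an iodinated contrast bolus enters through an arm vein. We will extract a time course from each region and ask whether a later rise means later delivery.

These curves arise as blood carries iodine into tissue, increasing X-ray attenuation. Resting BOLD lags are different: regional vascular responses to neural activity can mimic transit, and because results differ between labs, those lags need checking against a synchronous task. Here the signal is the tracer itself, so proceed normally.

1. Subtract the precontrast baseline, because the remaining enhancement reflects iodine.
2. Fit each curve's onset, because it marks bolus arrival.
3. Subtract the medial onset from the lateral onset to cancel the shared journey from the arm, and report the result as the difference in blood arrival time.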